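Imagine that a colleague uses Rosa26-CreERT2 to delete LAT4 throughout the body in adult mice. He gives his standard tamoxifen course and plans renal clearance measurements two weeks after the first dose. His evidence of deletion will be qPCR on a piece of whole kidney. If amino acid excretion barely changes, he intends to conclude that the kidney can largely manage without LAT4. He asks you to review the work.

A small change would not support that conclusion. Kidney LAT4 protein falls well behind its mRNA after induction, and this happens with the tamoxifen system too. Rosa26-CreERT2 also gives only partial deletion in kidney. He could therefore be measuring clearance in tubules that still have plenty of transporter. He should let cortical protein determine when, and in which mice, he tests function.

1. Reserve a few knockouts and tamoxifen-treated controls for the intended study date.
2. Separate cortex from medulla. The medulla loses LAT4 sooner, so a mixed sample gives too favorable a picture of the cortex.
3. Split each cortex sample, using one portion for qPCR and the other for a membrane immunoblot.
4. Normalize each LAT4 band to β-actin. Calculate protein loss as 1 − (mean knockout signal ÷ mean control signal).
5. Co-stain sections for LAT4 and B0AT1 to see what is left in proximal tubules.
6. Go ahead if mRNA and protein are both reduced by about 90%. If only mRNA reaches that level, repeat the measurements two to three weeks later. If both stay high, examine recombination and repeat induction.

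Waiting will not remove LAT4 from cells that retain an intact gene. If deletion stays partial, he should move the renal question to Pax8-rtTA/LC1 mice. Starting at eight weeks of age, both knockouts and littermate controls receive 2 mg/mL doxycycline in 2% sucrose drinking water for ten days, with fresh solution every two to three days. They receive it again on days 28–30 and are studied five weeks after the initial dose. Even with that driver, two weeks leaves about two thirds of the cortical protein, while the full schedule leaves about a tenth.

He should run the clearance measurements once the cortical blot confirms that degree of depletion.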